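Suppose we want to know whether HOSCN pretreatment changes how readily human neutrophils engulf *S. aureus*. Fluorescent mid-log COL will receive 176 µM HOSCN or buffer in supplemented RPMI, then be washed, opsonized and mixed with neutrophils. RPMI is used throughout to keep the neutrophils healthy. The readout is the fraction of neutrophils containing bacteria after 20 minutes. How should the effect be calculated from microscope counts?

Begin with what produces the signal. Where the signal is a growth delay, medium is decisive: about 135–250 µM HOSCN holds mid-log COL back for one to two hours in LB, while even 250 µM causes no notable delay in supplemented RPMI. Here, a count arises when a neutrophil engulfs a bacterium. That requires functioning neutrophils and does not require a bacterial stall, so RPMI is the right choice.

1. Each neutrophil examined either contains at least one bacterium or contains none. If k of n cells contain bacteria, the estimated probability of uptake is p = k/n.

2. Bacteria stuck to the surface would inflate k. Stop uptake on ice at 20 minutes, counterstain external bacteria without permeabilizing the cells, and score only internal ones on coded slides.

3. Uptake also depends on how often the two cell types meet and how well the bacteria are coated. Match bacterial numbers after washing, and keep neutrophil numbers, serum, volume and mixing the same. Use fresh, quantified HOSCN with the generating enzyme filtered out, so that the added dose is defined.

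4. With these held equal, the pretreatment effect for one donor is d = p(HOSCN) − p(buffer). Splitting each donor's cells between both arms accounts for that donor's baseline activity.

5. Cells from one person are not independent biological replicates. For m donors, average the m differences and calculate the standard error as s/√m, where s is their standard deviation.

6. Assuming that the donor differences are independent and approximately normal, the 95% confidence interval is their mean ± t × s/√m, with t taken at m − 1 degrees of freedom.

No step calls for a growth delay. Run the assay in RPMI as planned, and report the mean paired difference in uptake with its interval.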